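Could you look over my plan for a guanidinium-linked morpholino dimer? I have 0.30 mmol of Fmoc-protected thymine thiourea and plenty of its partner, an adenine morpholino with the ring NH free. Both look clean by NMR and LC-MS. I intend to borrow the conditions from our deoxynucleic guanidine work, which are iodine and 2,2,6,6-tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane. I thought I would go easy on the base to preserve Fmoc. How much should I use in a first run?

Your nucleophile is now a secondary amine, and so is your base. Iodine and base turn the thiourea into a carbodiimide, and TMP, although hindered, competes with a morpholino NH for it. Expect TMP adducts as your major side products. Using less leaves the competitor present, so replace it with N-ethylmorpholine (NEM), a tertiary amine that cannot form a stable guanidine. Be generous, because a large excess raises the yield and leaves Fmoc intact.

Treat these amounts and times as starting points. Dissolve 0.11 mmol of the morpholino amine in 3 mL of dry dichloromethane. Omit the acetonitrile, since the thymine thiourea will not dissolve in your mixture. Add 30 mg of iodine, then 190 µL of NEM (1.5 mmol), and finally 0.10 mmol of thiourea. Stir at room temperature until the thiourea is gone, sampling at 15, 30 and 60 minutes. Evaporate, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.

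Before committing the remaining monomer, confirm a neutral product mass of thiourea + amine − 33.99 Da.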